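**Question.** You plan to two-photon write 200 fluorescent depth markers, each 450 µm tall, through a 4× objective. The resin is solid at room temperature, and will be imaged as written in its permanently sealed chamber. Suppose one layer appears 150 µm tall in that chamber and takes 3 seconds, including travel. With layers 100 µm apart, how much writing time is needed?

**Model answer.** The markers might be expected to drift, but solid resin holds them still. Predicting a stack from one of its layers is a more serious matter, since overlap need not give strength. In solvent-developed prints, the usable spacing can be about five times smaller than single layers suggest, probably because poorly cured boundaries yield in the bath.

That loss needs a development step, and this chamber is never opened. The markers only have to be visible, and the layer height refers to the same undeveloped state.

Ordinary geometry therefore applies. Setting (N − 1) × 100 + 150 equal to 450 gives four layers, or 12 seconds per marker. Keep the 100 µm spacing and allow 40 minutes of writing.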